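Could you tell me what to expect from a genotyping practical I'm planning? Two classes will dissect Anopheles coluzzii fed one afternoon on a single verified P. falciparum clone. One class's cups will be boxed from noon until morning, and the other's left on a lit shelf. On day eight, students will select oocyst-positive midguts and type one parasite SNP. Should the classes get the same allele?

Yes, they should, although your arrangement resembles one that causes trouble. When two batches are housed differently, the housing can produce a difference in the outcome, provided that it influences the thing being measured.

Here it may well influence infection. In these mosquitoes, darkness around the meal increases the proportion infected and the number of oocysts, even when feeding time and meal size are alike. That would spoil a comparison of counts between the classes.

Your students are reading a genotype, though, and every oocyst descends from one clone. A midgut with three oocysts will carry the same parasite allele as one with sixty. Leave the cups where you intended, type the positive midguts with your normal PCR controls, and expect both classes to match the parent culture.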